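Seeing a dye-labelled peptide fall out of solution, a hasty reader would call the peptide insoluble. Yet the unlabelled form may dissolve readily. This can happen even with the dye placed away from the binding motif, and nobody knows why. In general, sparing a molecule's known working part doesn't ensure that labelling leaves its behaviour intact.

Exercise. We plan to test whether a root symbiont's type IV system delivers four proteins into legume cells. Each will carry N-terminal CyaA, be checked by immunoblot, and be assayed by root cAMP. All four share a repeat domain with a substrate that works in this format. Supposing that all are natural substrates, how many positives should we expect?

Solution. Each protein is represented by just one labelled form, and labels can change behaviour from apparently harmless positions. CyaA corresponds to the dye, and the free C-terminus to the spared motif. The resemblance is one of pattern, with no shared mechanism established. We may get fewer than four, and wrongly reject the remainder, but the number cannot be predicted.

In macrophage assays, certain type IV substrates need CyaA at the C-terminus for efficient delivery, although signals typically lie there. A shared domain doesn't guarantee a shared preference. For roots this is a suspicion, so check it by building both orientations of all four. Assay each in wild type and a secretion mutant, with a reporter-only control, and regard any single-orientation negative as inconclusive, even with a strong band.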